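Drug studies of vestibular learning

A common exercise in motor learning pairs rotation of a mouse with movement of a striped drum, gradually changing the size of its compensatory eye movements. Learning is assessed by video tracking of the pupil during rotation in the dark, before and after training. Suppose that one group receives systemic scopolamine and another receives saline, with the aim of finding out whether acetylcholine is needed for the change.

Prepare the eye with both pilocarpine and brimonidine 0.2%/timolol 0.5%. Tracking in darkness requires a constricted pupil, and pilocarpine alone reportedly falls short because scopolamine occupies its muscarinic receptors. Carbachol faces the same obstacle. Brimonidine takes a separate route, reducing the noradrenaline that drives the iris dilator. Apply both preparations to all groups in all sessions, including baseline, or their effects will be inseparable from those of scopolamine. The evidence is informal, so establish beforehand the smallest dose that keeps scopolamine-treated mice trackable in the dark without making them drowsy.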